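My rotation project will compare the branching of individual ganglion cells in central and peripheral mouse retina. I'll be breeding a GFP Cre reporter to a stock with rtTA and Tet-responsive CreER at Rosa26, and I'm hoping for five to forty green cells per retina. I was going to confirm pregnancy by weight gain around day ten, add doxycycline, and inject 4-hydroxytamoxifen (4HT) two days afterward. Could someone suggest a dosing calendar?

Ganglion cell labeling in that stock requires doxycycline early in embryogenesis. Begin after roughly embryonic day 5 (E5) and you will see few or no cells, even with heavy 4HT dosing. So build your calendar around plug checks, without waiting for weight gain. Start doxycycline at E2–E4, trying 0.5–2 mg/mL in the water, and give the mother one intraperitoneal 4HT injection at E10–E12.

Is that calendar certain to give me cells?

No. It is a workable schedule, but the window is approximate, labeling depends on dose, and some regimens label nothing. Successful ones still leave around a third of retinas blank, and your reporter needs its own calibration.

That is why you should first compare E0, E2–E4 and post-E5 starts, keeping both doses and the injection day unchanged. Give each start doxycycline-only litters, since exposure from conception causes some recombination without 4HT. Should even E0 plus 4HT give nothing, examine the doses, delivery, driver and reporter.

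Use a calendar for the project once it produces enough separate cells and its doxycycline-only retinas contain none.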